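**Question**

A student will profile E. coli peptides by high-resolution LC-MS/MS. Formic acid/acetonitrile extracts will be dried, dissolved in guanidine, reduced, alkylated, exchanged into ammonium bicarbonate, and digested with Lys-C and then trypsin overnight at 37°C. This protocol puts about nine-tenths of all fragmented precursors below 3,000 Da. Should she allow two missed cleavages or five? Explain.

**Model answer**

Guanidine can inhibit trypsin, but the buffer exchange removes it. The real issue is whether a hard limit would bar true candidates, as when gene editors search only beside Cas9's favourite motif and overlook usable guides beside a weaker one.

For that to matter, a substantial class must lie beyond the limit. Brief, hot digests in guanidine supply one, because long, partly cleaved peptides can dominate, and allowing five then more than doubles identifications. Her digestion is thorough, however, and its precursors are mostly small. That description covers everything fragmented, so it isn't a product of search settings.

She should allow two. Five would enlarge the search space and lengthen the computation with little to recover. She can keep ordinary mass, length and charge limits, filter at 1% FDR, and process every sample alike.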